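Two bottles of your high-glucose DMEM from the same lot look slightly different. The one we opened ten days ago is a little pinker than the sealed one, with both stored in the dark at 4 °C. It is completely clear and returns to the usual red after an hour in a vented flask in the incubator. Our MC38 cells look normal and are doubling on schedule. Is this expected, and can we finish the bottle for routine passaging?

Yes, this is expected, and you can finish the bottle for routine passaging. DMEM is buffered with bicarbonate, so each opening lets a little carbon dioxide escape, raising the pH and turning the phenol red pinker. The incubator restores the carbon dioxide, which is why the usual red returns. Clear medium and normal MC38 growth give no reason to suspect contamination or a faulty lot.

Keep it tightly capped in the dark at 4 °C, and warm only what you need, since repeated warming speeds both the pH drift and glutamine breakdown. The color may deepen as the bottle empties and the headspace grows. If you use it slowly, dividing it into well filled sterile 50 ml tubes will limit that. For freshly thawed or very sparse cells, let the medium equilibrate in a vented flask in the incubator for 30 to 60 minutes first.

Once you've added serum, aim to use it within about four weeks, and within the labeled expiry date. You would only need to discard it sooner if it became cloudy, showed floating growth, turned yellow in the bottle or stayed purple after equilibration.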